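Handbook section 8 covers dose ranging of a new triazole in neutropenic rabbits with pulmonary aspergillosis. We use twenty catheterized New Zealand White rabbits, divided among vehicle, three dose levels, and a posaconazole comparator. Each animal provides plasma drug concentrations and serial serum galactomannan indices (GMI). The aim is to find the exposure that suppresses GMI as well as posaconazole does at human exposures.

1. **Assay serum before catheter surgery.** Uninfected rabbits can have persistently high GMI, which later mimics drug failure and cannot reliably be subtracted. Prespecify a cutoff, starting at 0.5 and checking it against our uninfected stock.
2. **Rebleed positives and replace persistent ones.** Expect to screen 20/(1 − p), where p is the failing fraction. Estimate p from the first shipment, because evidence on prevalence is sparse.
3. **Retest within a day before inoculation, and do not randomize or inoculate until the results are read.** This step matters most, since an unread tube cannot prompt a replacement. Investigate feed, bedding, fluids, and antibiotics if positives appear.
4. **Batch and blind the later sera.** Collect before dosing, every one to two days, and at euthanasia. Retain newly positive rabbits, because infection should raise GMI.
5. **If a baseline-positive rabbit was dosed, exclude only its GMI.** Its drug concentrations remain valid. Decide blind to treatment, report exclusions by group, and refit with it included to show its influence on the target.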